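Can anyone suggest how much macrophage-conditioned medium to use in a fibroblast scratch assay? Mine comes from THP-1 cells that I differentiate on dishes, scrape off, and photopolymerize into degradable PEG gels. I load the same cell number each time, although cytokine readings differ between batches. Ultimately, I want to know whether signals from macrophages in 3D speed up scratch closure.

No dilution will help if the medium comes from dying macrophages. Differentiating THP-1 cells beforehand can leave few survivors after a radical cure that monocytes handle well, so your fibroblasts may be responding to leaked cell contents.

Reverse those steps by forming the gels around untreated monocytes, then applying 200 nM PMA for 72 hours. Rinse at least twice and collect into PMA-free medium. Reports on the benefit conflict, so verify survival by confocal live/dead staining and differentiation by CD11b and CD68. Then match your batches by viable cell number.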